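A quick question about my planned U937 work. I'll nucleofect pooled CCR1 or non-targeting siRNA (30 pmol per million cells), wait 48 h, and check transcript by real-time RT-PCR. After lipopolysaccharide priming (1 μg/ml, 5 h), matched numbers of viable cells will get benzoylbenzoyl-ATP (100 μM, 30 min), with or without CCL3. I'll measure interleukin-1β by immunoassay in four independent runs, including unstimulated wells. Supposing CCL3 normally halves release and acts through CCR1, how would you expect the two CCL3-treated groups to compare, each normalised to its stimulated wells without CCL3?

The siRNA degrades CCR1 transcript, and surface receptor then declines as existing protein turns over. Forty-eight hours is a reasonable interval for that, although knockdown usually leaves some receptor behind. Cells with less CCR1 should still respond to benzoylbenzoyl-ATP, which acts through P2X7, but should be less sensitive to inhibition by CCL3.

I do wonder whether nucleofection itself could blunt the CCL3 response, since it stresses U937 cells. But your non-targeting cells get the same pulse, the same amount of RNA and the same two days of recovery. Any general blunting would affect both groups and show up as weaker inhibition in that control, so it wouldn't create a gap between them. You're also matching viable cell numbers and normalising each group to its own stimulated wells, which takes care of differences in overall output. That comparison is sound as planned.

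So I'd expect the non-targeting cells given CCL3 to release about 50% of their reference amount, and the CCR1 knockdown cells to release clearly more, approaching 100% if depletion is efficient. Partial depletion would give an intermediate value, and the percentage drop in transcript needn't translate directly into the percentage of inhibition lost. Compare the two normalised values as pairs across your four runs. Higher relative release in the knockdown group, together with reduced CCR1 transcript, is the result you'd expect if CCL3 acts through that receptor.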